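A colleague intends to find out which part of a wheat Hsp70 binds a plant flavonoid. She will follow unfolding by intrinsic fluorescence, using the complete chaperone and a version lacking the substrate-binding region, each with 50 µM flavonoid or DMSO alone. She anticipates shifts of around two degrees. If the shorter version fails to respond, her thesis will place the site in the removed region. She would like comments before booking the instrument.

The proposed conclusion needs more support than these melts can supply. In calorimetry of human Hsp70, the detergent CHAPS produces a 1–2°C rise that vanishes with the same kind of truncation. That mimicry hasn't been established for wheat protein or fluorescence readouts, but it costs only a few samples to include the control.

She should add 50 µM CHAPS and a known ligand, such as ADP, as separate conditions for both versions. Everything should run in triplicate at equal DMSO, with each version's DMSO-only melting temperature subtracted. Laboratories report differing results, and detergents can destabilize proteins too, so she should note both sign and size.

Should CHAPS mirror the flavonoid, the location remains undecided. Should it be inert or act in reverse, the removed region is still a reasonable hypothesis. Both outcomes call for isothermal titration calorimetry of the two versions, corrected for dilution heats and checked with ADP.

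If the flavonoid binds saturably and only when that region is present, she can make the assignment. Otherwise, she should report the shifts and leave the site unnamed.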